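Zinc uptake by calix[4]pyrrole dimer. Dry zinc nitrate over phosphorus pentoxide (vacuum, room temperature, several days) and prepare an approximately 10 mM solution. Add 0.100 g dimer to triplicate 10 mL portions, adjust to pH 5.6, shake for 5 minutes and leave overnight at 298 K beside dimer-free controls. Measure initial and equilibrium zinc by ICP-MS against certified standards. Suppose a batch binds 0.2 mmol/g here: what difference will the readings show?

Zinc nitrate holds its water of crystallisation tightly, and several days over phosphorus pentoxide at room temperature may leave a hydrate of uncertain composition. At the extreme, hexahydrate (297.5 g/mol) weighed as anhydrous salt (189.4 g/mol) would give about 6.4 mM instead of 10 mM. That would matter if the starting concentration were taken from the weighing, because the shortfall would be counted as uptake. Here, both initial and equilibrium concentrations are measured against certified standards, so the salt's water content never enters the calculation. A weaker solution could lower the equilibrium loading, but 0.2 mmol/g is the loading reached under these conditions, and even 6.4 mM supplies about three times the zinc required.

The dimer removes 0.2 mmol/g × 0.100 g = 0.020 mmol of zinc. Taken from 10 mL, this lowers the concentration by 2.0 mM, or about 131 mg/L.

If the initial solution measures 10.0 mM (654 mg/L), the equilibrium supernatant will measure about 8.0 mM (523 mg/L), a fall of 20%. If it starts at 9.0 mM, it will finish at about 7.0 mM. The dimer-free controls should stay at their initial value, since zinc hydroxide does not precipitate at this concentration at pH 5.6.

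For ICP-MS, the clear supernatants and initial solution are diluted alike in dilute nitric acid. At a 10,000-fold dilution, a 10.0 mM start gives readings of about 65 and 52 µg/L. With typical precision of roughly 1–3%, the triplicates will resolve that gap easily.

After correction for dilution, the portions containing dimer will read **about 2.0 mM (131 mg/L) lower** than both the initial solution and the controls.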